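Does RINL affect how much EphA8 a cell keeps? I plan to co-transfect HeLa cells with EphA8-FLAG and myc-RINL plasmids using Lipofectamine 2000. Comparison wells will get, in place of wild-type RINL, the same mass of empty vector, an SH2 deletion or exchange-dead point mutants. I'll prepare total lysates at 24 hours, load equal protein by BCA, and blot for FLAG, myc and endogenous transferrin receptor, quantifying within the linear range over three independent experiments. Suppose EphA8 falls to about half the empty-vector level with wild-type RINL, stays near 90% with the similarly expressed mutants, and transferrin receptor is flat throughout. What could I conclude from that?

The ingredient most likely to do a second job here is the RINL plasmid itself. It shares lipid complexes with the EphA8 plasmid and then competes for transcription and translation. Equal DNA mass matches the lipid load and delivery, but empty vector makes no comparable protein, so that comparison alone could give a twofold drop. Your mutants address this well. They impose essentially the same expression burden yet leave EphA8 near 90%, which puts competition at roughly a tenth, far short of a half. They also carry the same myc tag.

Lipofectamine can stress cells and perturb endosomes, but every well receives it. Active RINL would have to selectively remove about half of the transfected cells for toxicity to explain your result. That should also lower its myc signal relative to the mutants, which you don't see. Flat transferrin receptor supports even loading and membrane protein recovery, although untransfected cells contribute to that band and could dilute a modest change.

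Lysis could mislead if RINL moved EphA8 into material that you then discarded. Total lysates retain both surface and endosomal receptor, so internalization alone should not remove the FLAG signal, and denaturation makes masking of the tag by a binding partner implausible.

You could conclude that overexpressed RINL lowers steady-state EphA8-FLAG by about half in HeLa cells, and that most of this effect requires its SH2 domain and exchange activity. The unchanged transferrin receptor argues against wholesale receptor loss. Rab5-dependent trafficking to degradation is a sensible explanation, but claiming that mechanism would take a chase or lysosomal inhibition, and extending it to endogenous RINL would take depletion.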